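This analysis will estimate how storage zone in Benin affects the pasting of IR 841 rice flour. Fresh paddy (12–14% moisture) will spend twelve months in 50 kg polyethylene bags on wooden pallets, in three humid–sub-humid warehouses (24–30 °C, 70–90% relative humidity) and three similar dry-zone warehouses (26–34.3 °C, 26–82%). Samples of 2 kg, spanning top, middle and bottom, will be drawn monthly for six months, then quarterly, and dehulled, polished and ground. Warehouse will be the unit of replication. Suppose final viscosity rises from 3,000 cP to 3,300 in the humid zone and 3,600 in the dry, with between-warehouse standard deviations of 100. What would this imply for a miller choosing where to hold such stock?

Final viscosity measures how strongly the cooked, cooled paste resists stirring. It reflects amylose reassociation and surviving swollen granules, and it commonly rises as rice ages. It also depends steeply on solids concentration, so drier flour could give a thicker paste with no extra ageing at all. At a fixed flour weight, three percentage points less moisture supplies about 3.5% more solids, which could add roughly 200–350 cP. That rivals your gap, but standard pasting methods remove it by adjusting flour and water to a common moisture basis. Just make sure the adjustment uses each flour's moisture at testing.

I also wondered whether the bags would shield the grain from the climates being compared. A 50 kg bag smooths daily temperature swings but follows seasonal ones. Woven polyethylene also passes water vapour, and even a sealed liner would leave the temperature difference intact. Any shielding would tend to shrink the contrast, and it is part of the storage system the miller would actually use, so it doesn't undermine the comparison.

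Your figures give increases of 10% in the humid zone and 20% in the dry. With three warehouses each, the 300 cP difference has a standard error of about 82 and a 95% interval of roughly 70–530 cP. That supports a zone difference of imprecise size, consistent with faster ageing in the warmer stores, although temperature and humidity cannot be separated.

On the usual moisture-corrected basis, then, the miller should expect rice held for a year in the dry zone to give a thicker cooled paste, and probably firmer, less sticky cooked grain. Dry-zone storage suits buyers who want that aged character, while humid-zone storage keeps pasting closer to that of fresh IR 841. Before moving stock, weigh that preference against head-rice yield, aroma, transport costs and the mould risk at 70–90% humidity, which viscosity doesn't measure.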